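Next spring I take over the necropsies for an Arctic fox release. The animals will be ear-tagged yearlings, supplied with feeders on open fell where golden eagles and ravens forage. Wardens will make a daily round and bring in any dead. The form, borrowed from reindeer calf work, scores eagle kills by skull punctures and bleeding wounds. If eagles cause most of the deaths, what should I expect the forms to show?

The form assumes that marks made at death will still be there at inspection. But when the record of an event is itself edible, a blank may mean only that it has been consumed. A daily round leaves ample time, since these birds can reduce a fox to skin and bone in four hours.

So I expect too few eagle kills and many unexplained deaths, though I can't say how many. The skull box may not help either. Eagle-killed Arctic foxes can have intact skulls, something I couldn't have guessed from reindeer. Cut ribs might even send us after a mammal, although a feeding eagle can sever them.

I'll put the mouth at the top of the form, because feathers can stay there after the killing wounds are eaten. The fox probably gets them by biting the bird. Before anyone shifts the head, they should note whether the jaws are shut, inspect the teeth, cheeks, tongue and throat, and photograph and collect any feathers separately from those on the ground. I'll skin the nape and shoulders, checking under loose skin for punctures with hemorrhage. Without such wounds, identified eagle feathers in the mouth will support a probable kill, provided that nothing points to another killer.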